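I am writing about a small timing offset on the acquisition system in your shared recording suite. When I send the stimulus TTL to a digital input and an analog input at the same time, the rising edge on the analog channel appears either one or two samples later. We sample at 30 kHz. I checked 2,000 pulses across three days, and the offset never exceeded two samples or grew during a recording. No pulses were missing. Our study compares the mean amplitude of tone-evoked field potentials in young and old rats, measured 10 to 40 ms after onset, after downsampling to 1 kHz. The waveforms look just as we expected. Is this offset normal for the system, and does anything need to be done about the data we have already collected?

Yes, an offset like this is normal, and nothing needs to be done to the data you have collected. At 30 kHz, one or two samples is about 33 to 67 microseconds. The analog input typically passes through an anti-aliasing filter and a converter, which add a short delay that the digital input does not have. The variation between one and two samples arises because the pulse arrives at a different point in the sampling cycle each time, and the exact count also depends on the threshold you use to detect the analog edge.

For your study, the offset is negligible. Even two samples amount to only a fifteenth of one sample at 1 kHz, and about 0.2% of your 30 ms measurement window. It also applies equally to young and old rats, so it will not bias the comparison. Missing pulses or an offset that grew during a recording would have deserved attention, and your check of 2,000 pulses over three days shows neither.

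I would use the digital edge as the event time for every animal and carry on with the analysis as planned. Take the event times from the original 30 kHz record, and downsample the field potentials with a routine that applies an anti-aliasing filter and compensates for its delay, as standard resampling functions generally do. If you want to document the check, it is enough to say in your methods that digital and analog records of the trigger agreed to within two samples (67 microseconds), with no drift or missed pulses.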